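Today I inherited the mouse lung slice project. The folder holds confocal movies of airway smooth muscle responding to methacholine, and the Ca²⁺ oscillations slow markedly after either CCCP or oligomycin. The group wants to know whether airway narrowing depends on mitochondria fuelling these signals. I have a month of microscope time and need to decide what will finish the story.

The biggest gap is that I don't know why oligomycin works. Stalling ATP synthase backs electrons up in the respiratory chain, favouring reactive oxygen species (ROS), and these can inhibit oscillations driven by IP₃ receptors. Some or even most of what looks like fuel shortage could be oxidation.

1. My priority is to challenge both drugs with a mitochondrial antioxidant. I will image slices before and after vehicle, 1 µM oligomycin for 20 minutes, or 1 µM CCCP, running each with and without 10 µM MitoTEMPO.
2. I will divide each cell's F/F₀ trace by its asymmetric least squares baseline to isolate spikes, recording their height and rate along with the slow plateau. A steady plateau would argue against diminished Ca²⁺ entry.
3. Each mouse will contribute an inhibition value, 1 − after/before. I will compare antioxidant and untreated groups directly, using Welch's test if they are unpaired.
4. I will measure total ROS too, since superoxide alone could falsely reassure me. Pyocyanin will be my positive control and N-acetylcysteine my negative control for both readouts.
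5. I will check with TMRE that mitochondria depolarize only under CCCP.
6. If I can uncage IP₃, I will see whether release survives oligomycin but fails once CCCP is added, which would support separate mechanisms.

Selective rescue from oligomycin would implicate ROS, argue against a need for mitochondrial ATP synthesis, and leave depolarization as CCCP's likely route. Rescue from both would suggest that both act oxidatively. Without rescue, I must confirm that the antioxidant worked and then measure ATP. Should oligomycin prove inactive in fresh slices, I will combine the drugs to test whether CCCP drains ATP by reversing the synthase.

Support for this mechanism is narrow, resting on arteries at room temperature without ATP measurements, and laboratories disagree. Airways might really be short of ATP, so I need my own estimate of rescue.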